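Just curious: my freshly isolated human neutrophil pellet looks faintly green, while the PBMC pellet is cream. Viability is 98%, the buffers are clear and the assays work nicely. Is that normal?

Yes, that's normal. The green comes from myeloperoxidase, the haem enzyme that neutrophils store in their azurophilic granules and use to make hypochlorous acid. It accounts for up to about 5% of their dry weight, so packing millions of cells together makes the colour visible. Its haem is bound to the protein in an unusual way, which shifts its light absorption and makes it green where haemoglobin is red. The enzyme was originally called verdoperoxidase for that reason, and it also gives pus and infected sputum their greenish tint.

Your PBMC pellet is cream because it is mostly lymphocytes, which lack myeloperoxidase. Monocytes contain some, but considerably less than neutrophils and usually too little to colour the pellet.

The tint doesn't mean the cells are activated, since resting neutrophils already carry their full supply. Expect it to vary a little with pellet size and red cell carryover. Even a small amount of haemoglobin can mask it, so seeing green often just means you've removed the red cells well, though it won't tell you the purity of the remaining leukocytes.

With 98% viability, clear buffers and assays that work, there's nothing to change.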